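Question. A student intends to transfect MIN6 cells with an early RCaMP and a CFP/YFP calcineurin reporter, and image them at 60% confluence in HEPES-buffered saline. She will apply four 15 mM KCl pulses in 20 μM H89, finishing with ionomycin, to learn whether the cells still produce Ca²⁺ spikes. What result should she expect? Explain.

Model answer. The design relies on a single sensor to follow a signal that the treatment may push towards the bottom of its range. Cooperative sensors are especially unresponsive there, so a real change in concentration can produce almost no change in output.

With a Kd near 1 μM and a Hill coefficient of 2, an illustrative spike from 50 to 150 nM spans about 2% of RCaMP's range. Arithmetic cannot say how far H89 shrinks spikes, but low affinity probably explains a known behaviour of this system: RCaMP can stay flat while spikes persist and the calcineurin reporter rises stepwise. A strong ionomycin response would show only that large rises are visible, and might falsely reassure her that spiking had ceased.

To answer her question, she needs parallel cells expressing RCaMP and YC-Nano50, whose Kd of about 50 nM lets the same spike span 40% of its range. These cells must lack the calcineurin reporter, which has the same fluorophores. She should pulse them with and without H89, restoring it at each washout. Both indicators should follow every untreated pulse, while under H89 she should expect clear, reversible spikes from YC-Nano50 alone.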